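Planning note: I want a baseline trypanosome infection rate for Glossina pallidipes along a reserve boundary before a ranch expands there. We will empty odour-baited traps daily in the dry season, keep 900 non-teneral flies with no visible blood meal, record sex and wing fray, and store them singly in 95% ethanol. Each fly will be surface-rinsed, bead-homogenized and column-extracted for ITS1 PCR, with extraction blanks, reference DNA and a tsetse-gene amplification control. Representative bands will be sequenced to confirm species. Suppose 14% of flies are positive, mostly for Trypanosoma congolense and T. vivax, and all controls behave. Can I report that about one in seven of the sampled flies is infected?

Fourteen percent of 900 is 126 flies, giving a 95% interval of roughly 12 to 16%, somewhat wider if positives cluster by trap. Odour baits favour hungry flies and the dry season is only part of the year, but neither undermines a statement confined to the flies sampled.

Ethanol preserves DNA well, and single storage and rinsing limit transfer between flies. Clean blanks argue against laboratory contamination, the tsetse amplicon against serious inhibition, and sequencing against misidentified bands. The positives can therefore be taken to contain trypanosome DNA.

The remaining step is from DNA to infection. Homogenizing a whole fly mixes parasites established in its tissues with whatever remains of its recent meals. Every non-teneral fly has fed, and along a reserve boundary many hosts are likely to carry trypanosomes. Most ingested trypanosomes fail to establish, yet their DNA can remain detectable for days, comparable to the interval between feeds. Excluding visibly fed flies reduces this contribution, but a gut can look empty while retaining enough of a multicopy target such as ITS1 to amplify. A surface rinse cannot reach that material, and every control would behave just the same.

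The species found do not resolve the matter. T. vivax develops in the mouthparts, so its DNA could represent either a proboscis infection or meal residue in the gut. T. congolense DNA could represent residue, an immature midgut infection or a mature, transmissible one. Homogenization erases those locations, and wing fray gives only approximate age. The size of the excess is unknown, and it could change when cattle alter the flies' diet, affecting the later comparison.

Calling one in seven infected therefore carries a real risk of overstating infection. The result should be reported as trypanosome DNA detected in 14% of sampled flies, with a statement that whole-fly PCR cannot separate established infections from blood-meal residue.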